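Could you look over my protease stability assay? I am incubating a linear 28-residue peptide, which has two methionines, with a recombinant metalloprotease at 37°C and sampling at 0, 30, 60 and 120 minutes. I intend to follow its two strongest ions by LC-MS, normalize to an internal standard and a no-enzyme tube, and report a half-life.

Widen your ion list before running anything. Methionine oxidation can shift close to half the peptide to higher masses in two hours, and your method would score those uncut molecules as digested. The no-enzyme tube is an unreliable correction, since the enzyme preparation may influence oxidation.

Take time zero before the protease goes in, and quench all aliquots 1:1 with 0.5 M EDTA. Scan the first and last for fragments and oxygen additions. Then monitor every full-length form at (M + 15.999n + 1.007z)/z, where M is average mass, z is each of your two charges, and n is 0, 1 or 2 oxygens. Expect sulfoxides to elute earlier.

For each aliquot, add all these areas, divide by the internal standard, and express the result as a percentage of time zero. List the oxidized share separately. If the sum drifts as that share grows, correct the responses using an oxidized standard.

Fit a half-life only if the sum declines, and confirm cleavage by finding fragments. A steady sum without fragments indicates resistance if a known substrate is digested alongside.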